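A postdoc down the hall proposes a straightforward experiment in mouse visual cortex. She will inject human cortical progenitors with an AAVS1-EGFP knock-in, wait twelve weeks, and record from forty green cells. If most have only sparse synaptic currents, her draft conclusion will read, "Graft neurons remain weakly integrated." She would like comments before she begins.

Change the subject of that conclusion to "EGFP-positive graft neurons." In such grafts, some human neurons are faint or dark despite the knock-in, and searching for green cells excludes them. Although the observation comes from stained sections that were not quantified, she should not treat her sample as the whole graft. If differentiation silences the reporter, which is only one possible explanation, she could be skipping well-connected cells.

Next, define the graft's neurons without EGFP. She should stain fixed sections for the human marker STEM121 and the neuronal marker MAP2, using non-green secondaries, then mark double-positive cells before looking at their native fluorescence. She should also fill patched cells with Alexa Fluor 594 for later STEM121 confirmation. Neither confirming those forty cells nor patching forty more green ones will reveal the inputs of the dark population.

She should proceed with these additions and, if currents are sparse, write, "EGFP-positive graft neurons receive sparse synaptic input at twelve weeks."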